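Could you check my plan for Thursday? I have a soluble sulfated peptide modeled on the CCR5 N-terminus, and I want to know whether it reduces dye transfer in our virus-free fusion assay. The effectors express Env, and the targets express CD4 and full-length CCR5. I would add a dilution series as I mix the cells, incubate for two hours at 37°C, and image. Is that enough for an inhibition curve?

Yes, that schedule suits your question. Direct coculture can mislead when the peptide has to stand in for an N-terminus that CCR5 lacks. The truncated receptor appears to engage slowly, and only with peptide bound, so those experiments need peptide throughout a two-hour, fusion-arrested hold near 27°C before warming. Your targets carry full-length CCR5. They supply their own N-terminus, so there is no slow, peptide-dependent assembly to wait for.

Go ahead at 37°C. Include vehicle wells to define uninhibited fusion, and wells with a saturating gp41 fusion inhibitor to show background dye transfer. Use one batch of targets for the whole series so that coreceptor density stays constant.

For each well, calculate F as fused cells divided by the sum of fused cells and unfused targets touching an effector. After subtracting background, percent inhibition is 100 × [1 − F(peptide) / F(vehicle)]. Plot this against concentration, and fit an IC50 only if your doses span the midpoint. Check that cells remain healthy at the highest dose.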